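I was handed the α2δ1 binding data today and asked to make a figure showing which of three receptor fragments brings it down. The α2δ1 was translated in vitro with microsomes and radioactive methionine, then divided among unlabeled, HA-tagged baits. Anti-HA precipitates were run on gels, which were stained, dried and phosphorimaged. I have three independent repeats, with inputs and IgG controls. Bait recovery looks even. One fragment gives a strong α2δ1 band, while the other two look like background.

My first thought is whether those two quiet lanes could contain α2δ1 that I cannot see. That can happen on a Western blot, where an internal antibody may recognize the input and one partner's pool but miss another, possibly through differences in glycosylation. If these were immunoblots, I would want both an α2 N-terminal antibody and a δ1 antibody before believing the selectivity.

But this signal comes from methionine built into the protein. The microsomes may have added sugars, yet sugars cannot hide radioactivity. The only specific antibody involved grabs the tag on the baits, and the stain shows that all three came down. No α2δ1 epitope has to be recognized at any stage, so extra probes would settle nothing.

I will do the ordinary analysis. For each repeat, I will check that the image is unsaturated, subtract the IgG background, and express the bound signal as a fraction of input, correcting for the amounts loaded. I will plot every repeat and report association with one fragment and no detectable association with the others in this assay.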